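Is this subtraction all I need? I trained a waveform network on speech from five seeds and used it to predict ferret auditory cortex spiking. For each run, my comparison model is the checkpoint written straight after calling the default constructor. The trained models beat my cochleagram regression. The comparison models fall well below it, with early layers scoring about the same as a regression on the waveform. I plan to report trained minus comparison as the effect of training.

Yes, go ahead. Such a gap can be inflated when the comparison is made by shuffling trained weights, which may destroy information that a new network would preserve. Your checkpoints were saved straight from the default constructor, so they are already proper untrained networks. Their early layers also match the regression on their own input, and trailing a cochleagram is reasonable for an untrained model given waveforms. Subtract each comparison score from its trained score, and report the mean and spread across seeds together with the cochleagram result.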